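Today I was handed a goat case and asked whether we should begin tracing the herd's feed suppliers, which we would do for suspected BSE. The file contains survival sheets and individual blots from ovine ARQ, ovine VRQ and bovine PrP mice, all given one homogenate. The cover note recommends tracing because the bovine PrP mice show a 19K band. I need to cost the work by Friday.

The 19K band comes from bovine PrP mice, where most classical scrapie isolates can produce it too, probably through selection of a minor CH1641-like component. Nor would some 21K brains elsewhere reassure me, because true BSE gives those in certain lines, even when another line with identical PrP gives none.

Before budgeting, I need each line's transmission efficiency. I will remove negatives lost before day 100 and multiply the positive fraction by a survival factor. That factor is 1.00 if positives averaged under 200 days, drops through 0.83, 0.67, 0.50 and 0.33 with each further hundred, and reaches 0.17 at 600.

If VRQ is below both other lines and the bovine PrP brains are mainly diglycosylated, I will recommend tracing. If that dip is absent and the individual blots match scrapie references, with much lighter glycosylation, I will advise against it. Discordance or weak transmission across the panel leaves the case open.

Only one BSE isolate underpins this rule, so I will check our own reference groups. I will also mention that low titre can mislead and mixed infections are untested.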